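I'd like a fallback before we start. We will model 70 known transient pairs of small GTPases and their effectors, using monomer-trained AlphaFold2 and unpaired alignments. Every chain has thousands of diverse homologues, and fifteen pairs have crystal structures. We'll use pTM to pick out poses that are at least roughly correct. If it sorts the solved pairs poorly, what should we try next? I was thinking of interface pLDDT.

Shallow alignments are the customary suspect, but with so many diverse homologues you can put that aside.

Notice that your fallback asks the same source a second time. When a predictor struggles to tell its near misses from its failures, another of its confidence readings may inherit the difficulty. Interface pLDDT barely improves on pTM at this task, so you could go on losing medium-accuracy poses and decide that the models cannot be sorted.

Try interface energy, which can outperform both, probably because incorrectly docked chains are often scarcely in contact. Use Rosetta FastRelax to ease clashes, with backbone and side chains constrained to the input and ramping switched off. Rank by REF15 cross-interface energy from InterfaceAnalyzer, starting with −16 Rosetta units or lower as a pass. Findings vary among labs, so see whether it really sorts your fifteen better, and add other similar solved complexes before fixing a cutoff.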